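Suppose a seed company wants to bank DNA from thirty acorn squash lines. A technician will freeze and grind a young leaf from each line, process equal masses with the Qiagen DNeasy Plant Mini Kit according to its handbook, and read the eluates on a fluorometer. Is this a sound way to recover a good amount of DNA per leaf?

A yield reading counts only DNA that leaves the cells, stays in the cleared lysate, binds to the column and elutes. Thus:

Yield = DNA in the tissue × fraction released × fraction recovered.

Heat is meant to increase release. It could also reduce recovery, so reasoning about release alone cannot tell us the better temperature.

Equal masses of one powder contain the same amount of DNA. If we lyse them at different temperatures and elute in equal volumes, both starting DNA and volume cancel:

Relative efficiency = concentration after 25°C lysis ÷ concentration after 65°C lysis.

A ratio above one means that heating costs DNA. With the CTAB-based Norgen Plant/Fungi DNA Isolation Kit, it is about three for young squash leaves, which justifies dropping the heat.

These leaves, however, will go through the SDS-based DNeasy kit, and the advantage cannot be carried over. The little evidence available for DNeasy suggests that the squash ratio may be around one half. The technician should therefore lyse at 65°C for 10 minutes and follow the handbook as planned.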